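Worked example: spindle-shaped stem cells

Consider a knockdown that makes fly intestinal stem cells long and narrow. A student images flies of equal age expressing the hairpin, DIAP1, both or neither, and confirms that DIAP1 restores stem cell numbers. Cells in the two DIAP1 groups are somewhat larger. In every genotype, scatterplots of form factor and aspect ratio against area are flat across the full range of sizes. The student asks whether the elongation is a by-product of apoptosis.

These data can be analysed by comparing whole cell populations directly. Enlargement by DIAP1 confuses a shape comparison when two conditions hold together: the genotypes differ in size, and shape varies with size. In that case, one compares cells of similar area. The student's flat scatterplots show that the second condition is absent. Restricting the area range would therefore sacrifice observations without removing a bias.

For every gut, take the median aspect ratio, defined as the major axis over the minor axis. Take the median form factor, 4π × area/perimeter², as a supporting measure, remembering that it responds to both elongation and folding of the outline. Apply Mann–Whitney tests to these medians, setting the doubly expressing flies against each singly expressing group.

A return toward rounder cells, relative to the hairpin alone, indicates rescue. Elongation that remains about as strong, and clearly exceeds that with DIAP1 alone, suggests a cause largely outside apoptosis, although another mode of death could be involved. Any separate claim about size must still use the DIAP1-only flies as its baseline.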